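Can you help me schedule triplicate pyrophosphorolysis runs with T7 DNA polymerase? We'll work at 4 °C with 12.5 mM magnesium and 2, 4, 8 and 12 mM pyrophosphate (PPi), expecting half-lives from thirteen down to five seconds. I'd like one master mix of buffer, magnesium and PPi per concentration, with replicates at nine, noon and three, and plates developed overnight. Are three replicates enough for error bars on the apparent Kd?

Before counting replicates, look at what they share: a mixture that is kept for hours but can't remain as you made it. Repeats from such a stock may agree beautifully, because they all inherit the same error.

Your 8 and 12 mM mixes exceed the roughly 5 mM PPi that stays dissolved with magnesium. They will have precipitated before the first run. The upper rates are likely to be too low, and you could get narrow error bars around a falsely low Kd.

Three replicates are a reasonable start, provided each gets its own fresh encounter between PPi and Mg²⁺. Precipitation takes about 30 seconds, which is enough for these reactions. Prepare metal-free enzyme–DNA–PPi mixtures, verify that PPi doesn't bind in them, and start each run with magnesium and 20 µM unlabelled terminal dNTP. Reserve the morning's first slot for timing turbidity, and put all the 8 and 12 mM samples within 20 seconds.

When analysing, don't scale for calculated metal occupancy. Rates remain hyperbolic here even at 12 mM PPi, probably because chemistry isn't the slow step, so scaling would distort all three sets alike. Fit each unscaled series separately, and use the spread of the three apparent Kd values for your error bars.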